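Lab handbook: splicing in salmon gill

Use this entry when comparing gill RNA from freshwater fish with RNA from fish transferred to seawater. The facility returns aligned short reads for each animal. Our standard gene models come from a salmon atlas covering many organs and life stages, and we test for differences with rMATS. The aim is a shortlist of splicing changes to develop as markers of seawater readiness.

1. Run the same alignments against the atlas and against isoforms supported in gill at either salinity. Because rMATS derives events from the annotation, isoforms from other organs can add many significant calls, both real and nonexistent. Prune gently, or real events will be lost.
2. Match calls by coordinates and flag those unique to the atlas. Allow for swapped path labels, which can make one event look like two.
3. Verify both paths of every call, however small its P value. This step matters most, because the test detects changing counts without showing that either structure exists. Use long reads or independent gill evidence. Otherwise, demand split reads at each defining junction, since summed inclusion counts can hide an empty one. Pool salinities so that true switches survive.
4. Retain flagged calls that pass, because many may be real.
5. For each annotation, divide unsupported calls by all significant calls, and repeat at several minimum read counts. The size of the problem must be measured in our own fish.
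6. Confirm prospective markers by RT-PCR, because this screen has not been formally validated.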